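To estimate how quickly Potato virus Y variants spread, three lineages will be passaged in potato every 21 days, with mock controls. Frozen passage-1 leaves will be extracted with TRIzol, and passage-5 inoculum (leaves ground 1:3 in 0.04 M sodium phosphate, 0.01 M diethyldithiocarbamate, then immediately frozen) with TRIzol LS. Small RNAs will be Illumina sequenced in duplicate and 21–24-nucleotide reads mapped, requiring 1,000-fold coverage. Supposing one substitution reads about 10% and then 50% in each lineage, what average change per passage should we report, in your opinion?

Let's put passage 1 on the left at 10% and passage 5 on the right at 50%. We have 40 percentage points across four intervals, taking the passage-5 inoculum to be sap from passage-5 plants. Before dividing, we should ask whether the two preparations are comparable, since one is intact leaf and the other is buffered sap.

Grinding in phosphate releases nucleases, so we might lose some small RNAs or gain fragments of viral genomes in the 21–24-nucleotide window. But the sap is frozen immediately, TRIzol LS is the same extraction chemistry formulated for liquids, and any viral fragments still come from the same infection. To turn 10% into 50%, we would need a ninefold preference for one allele. Neither this handling nor diethyldithiocarbamate offers a plausible way to do that for a single substitution covered by many overlapping reads.

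Could sequencing explain it? At 1,000-fold coverage, our counting error is roughly 1 to 1.6 points, far below the change. Ligation bias could skew the absolute frequencies somewhat, but it acts at both time points and would not generate this rise in all three lineages.

So we report an average increase of about 10 percentage points per passage, or per 21 days, over the 84 days between samples. That is an average between endpoints, and the individual steps need not be equal. If we also want a measure of relative growth, the odds rise ninefold, which is about 1.7-fold per passage.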